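Uracil is thymine minus one methyl group. I've been reading that swapping it into a protein's DNA site can leave affinity almost unchanged even when that methyl matters, probably because the complex shifts and regains the energy elsewhere. So a subtraction can provoke its own replacement, and a net measurement will miss both.

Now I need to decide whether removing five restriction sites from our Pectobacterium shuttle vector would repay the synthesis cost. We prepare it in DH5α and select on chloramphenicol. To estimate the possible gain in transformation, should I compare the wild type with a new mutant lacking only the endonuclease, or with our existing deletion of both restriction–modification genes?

This is another subtraction judged by its net effect, with the locus for the methyl and colony yield for affinity. The cell has its own way of readjusting: losing the methyltransferase can turn on a methylation-dependent nuclease, which could attack the Dcm marks on our vector. I don't know that our strain has one, but if so I'd see little gain and reject a worthwhile redesign.

I'll make the endonuclease-only mutant, which keeps its methylation, and use its fold increase in transformants per microgram as my estimate. Before trusting the old deletion for anything similar, I'll try it with vector from itself, the wild type and DH5α, with and without the methyltransferase restored. Poor yields from the last two sources, relieved by restoration, would point to a substitute barrier.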